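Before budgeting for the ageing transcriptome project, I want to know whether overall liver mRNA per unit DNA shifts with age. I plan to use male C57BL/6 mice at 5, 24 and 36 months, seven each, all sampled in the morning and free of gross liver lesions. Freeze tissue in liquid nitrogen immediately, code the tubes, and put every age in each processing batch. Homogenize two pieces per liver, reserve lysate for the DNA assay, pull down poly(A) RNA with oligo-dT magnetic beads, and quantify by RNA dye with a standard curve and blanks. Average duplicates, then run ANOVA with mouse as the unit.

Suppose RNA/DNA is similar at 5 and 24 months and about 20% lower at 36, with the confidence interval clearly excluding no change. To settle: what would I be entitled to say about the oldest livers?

Let's follow the mRNA out of the liver. Immediate freezing and denaturing lysis leave little time for degradation. Old, somewhat fibrotic tissue might homogenize less completely, but unbroken fragments hold back DNA as well as RNA, and we take both from one lysate, so that loss largely cancels.

Next come the beads, where only the RNA can be left behind. To create our result, recovery would have to fall by a fifth at 36 months while staying normal at 24. Moderately shorter poly(A) tails still bind oligo-dT, so we would need extensive deadenylation or breakage, which is unlikely in promptly frozen, grossly healthy livers. Saturated beads would tend to flatten a difference. At the dye step, carried-over rRNA counts too, but mixed batches give us little reason to expect age-specific carryover.

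Now we follow the DNA, which comes from every nucleus. Old livers can contain more polyploid hepatocytes and more RNA-poor immune cells. Hepatocyte size and RNA content roughly scale with ploidy, so that alone need not lower the ratio. Infiltration could contribute appreciably, since explaining everything takes about 25% extra DNA, but that would be a real change in the tissue's ratio.

We are entitled to say that livers of males surviving to 36 months without gross lesions contain about 20% less poly(A) RNA per unit DNA, with no decline detected at 24 months. We cannot yet say that each hepatocyte holds less or transcribes less. For the budget, we should include spike-ins added in proportion to DNA, because ordinary sequencing normalization would hide a global shift.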